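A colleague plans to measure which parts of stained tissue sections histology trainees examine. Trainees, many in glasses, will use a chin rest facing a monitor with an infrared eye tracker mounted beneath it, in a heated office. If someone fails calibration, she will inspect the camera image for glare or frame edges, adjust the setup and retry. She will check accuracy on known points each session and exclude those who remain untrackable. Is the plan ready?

Video eye tracking depends on light reaching the eye and on the camera seeing it, so sensible troubleshooting follows whatever lies along that path. Inside a Vive Pro Eye, this includes rubber flaps and enclosed lenses. Informal experience with that headset is that glasses tend to fold the flaps over the illuminators, and that lenses fog until it warms. There, blaming the glasses' optics before checking the fit can cost a usable participant.

Her tracker sits beneath a monitor. It has no flaps for frames to fold and encloses nothing around the face, so there is no headset to warm or refit. The glasses themselves are what lies between tracker and eye, and reflections, coatings and frames are reasonable things to suspect. Her ordinary routine is the appropriate one:

1. Seat the trainee at the manufacturer's recommended distance, wearing the glasses they need for the screen.
2. Confirm that the camera shows the pupil and corneal reflection while they look across the area the sections will occupy.
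3. Calibrate. If it fails, look in the camera image for glare over the pupil or a rim hiding the eye.
4. Adjust the tracker angle or seating as the manufacturer directs, and calibrate again.
5. Show known points across the image area in every session. Calculate the mean angular error and its spread, and compare them with the separation of the tissue regions she wants to distinguish.
6. If errors are too large, adjust and measure again. Exclude the trainee if usable tracking still cannot be obtained, and record the reason.

She does not need to prove what caused a particular failure to follow these steps. Nor should she borrow error rates from headset users, since her own accuracy checks will show how glasses wearers fare on this instrument. The plan is ready, and she should run it as written.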